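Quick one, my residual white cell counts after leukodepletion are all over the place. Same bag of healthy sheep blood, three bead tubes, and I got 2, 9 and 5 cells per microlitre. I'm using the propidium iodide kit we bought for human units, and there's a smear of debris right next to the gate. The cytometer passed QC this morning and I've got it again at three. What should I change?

Most likely debris is spilling into a gate set for human nuclei. For three o'clock:

1. Reset the gate using unfiltered sheep blood diluted 1:100 in filtered blood, since sheep nuclei may sit slightly differently.
2. Trigger on PI fluorescence, raising the threshold without losing nuclei or beads. Plot PI against the green channel to separate autofluorescent debris.
3. Stain fresh triplicates from a well-mixed bag, reverse pipetting. If they stay cloudy, suspect incomplete lysis and incubate longer within the kit's limits.
4. Mix just before running and collect at least 10,000 beads, aiming for 100 nuclei (about 10% counting error).

Run a reagent blank first and the unfiltered control last, or rinse well after it, to avoid carryover. If the smear still overlaps, use a Nageotte chamber.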